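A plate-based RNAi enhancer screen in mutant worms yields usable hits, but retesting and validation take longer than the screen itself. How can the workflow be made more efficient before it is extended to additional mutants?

The biggest saving usually comes from sending fewer false positives into validation and retesting the rest in batches.

1. Run mutant and wild type side by side in duplicate, using the same bacterial cultures, so clones that sicken both drop out immediately.
2. Put empty vector and a known enhancer on every plate. Use a simple 0 to 3 score, with a cutoff based on which of your earlier hits survived retesting.
3. Rearray candidates into one 96-well glycerol stock plate and retest them together, blind, on three separate days. Keep those whose effect exceeds that expected from the mutation and RNAi alone, usually the product of their relative fitness values.
4. Sequence inserts only after retesting, but before further work, because libraries contain misassigned clones.
5. Confirm hits in an independent allele, and reserve nonoverlapping RNAi fragments and genetic crosses for the best one or two genes per pathway or complex.

Before screening each new mutant, even an outcrossed one, compare it with an independent allele on empty-vector HT115, starting from bleached eggs. A background mutation can be nearly silent on OP50 yet severe on HT115, leaving you validating enhancers of the wrong gene.

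For related mutants, test the rearrayed hits first. This gives quick comparisons but misses enhancers unique to each background, so keep the full screen where discovery matters.

If scoring turns out to be the slow step, switch to 96-well liquid feeding with automated imaging, provided your phenotype holds in liquid. Pilot any change on one plate of known hits and negatives, and freeze a duplicate of the hit plate before it gets heavy use.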